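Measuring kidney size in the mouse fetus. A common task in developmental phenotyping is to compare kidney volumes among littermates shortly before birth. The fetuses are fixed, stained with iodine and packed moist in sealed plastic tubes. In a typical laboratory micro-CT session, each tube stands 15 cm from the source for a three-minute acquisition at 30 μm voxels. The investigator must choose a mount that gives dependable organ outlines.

Standard practice combines a firm mount, thermal settling and software alignment, although these cannot prevent heat from distorting tissue during a scan. Such distortion threatens single-cell layers during long submicron acquisitions beside the source, where tubes should be jacketed in reflective Mylar. Here the fetus spends only three minutes at 15 cm, so radiant heating is negligible for an organ dozens of voxels wide. Standard practice is therefore correct. Secure the tube, let it reach scanner temperature, acquire without a jacket, correct any drift and segment the kidneys.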